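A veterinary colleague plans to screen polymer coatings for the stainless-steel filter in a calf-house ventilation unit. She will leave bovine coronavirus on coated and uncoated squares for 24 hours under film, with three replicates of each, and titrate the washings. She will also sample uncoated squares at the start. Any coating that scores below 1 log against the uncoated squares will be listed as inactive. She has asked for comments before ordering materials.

The plan measures improvement over steel, but the word "inactive" claims more than that. The related human coronavirus OC43 loses about 4.5 log of recoverable titre in a wet day on bare stainless-steel filter, and under 1 log on plastic. If the bovine virus responds similarly, a coating could fail her threshold while leaving hundreds of times less virus than an inert surface.

Her starting sample will reveal a loss on bare filter, but cannot divide it between time and steel. She should add three sterile plastic dishes with identical inoculum, film and incubation. From mean log₁₀ titres per cm², start minus plastic gives decay, and plastic minus bare gives the filter's effect.

Provided bare remains near plastic and comfortably countable, her intended calculation is adequate. Where they diverge, she should give plastic minus coated beside bare minus coated, identifying the former as a nonstandard result for the whole article.

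I would approve the plan with the dishes added, list low scorers as "below threshold against steel", and advance only coatings that beat the bare filter.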